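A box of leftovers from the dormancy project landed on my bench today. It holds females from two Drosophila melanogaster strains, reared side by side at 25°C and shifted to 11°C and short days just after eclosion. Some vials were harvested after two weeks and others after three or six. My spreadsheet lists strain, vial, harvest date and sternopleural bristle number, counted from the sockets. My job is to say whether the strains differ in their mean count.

Discarding all but the three-week flies would waste good data. Harvest date would matter if I were scoring yolk, which under these conditions can rise early, become scarce near three weeks and rebound while the flies are still cold. I would then have to find each strain's low point.

But my measurement is bristle number, which was settled before eclosion and therefore before the chilling began. I will pool the harvest dates, calculate a mean for each vial, and report the difference between strains with its confidence interval.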